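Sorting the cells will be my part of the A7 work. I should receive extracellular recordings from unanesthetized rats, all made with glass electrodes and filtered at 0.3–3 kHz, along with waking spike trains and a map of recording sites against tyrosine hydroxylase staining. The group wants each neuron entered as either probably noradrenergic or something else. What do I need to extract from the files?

The customary move is to pick wide spikes with a notch after the peak, but in rat A7 the widths of the two classes overlap and most putative noradrenergic cells are notchless. I would be mixing cells by one test and losing them by the other. Their distinguishing mark is a trough that comes late for the length of the first phase.

So I need two intervals from every averaged, peak-up waveform, both starting at the same onset. One ends where the peak falls through baseline, and the other ends at the following trough. I will divide the longer by the shorter. If ordinary cells aren't close to 1.5, I will recheck my cursors and filtering.

Anything beyond roughly 1.7 is a candidate. The evidence for that exact line is thin, so I will let the gap in my histogram place it, and use anatomy and firing alone if there is no gap. Other neurons can have late troughs as well. I will therefore enter a candidate as probably noradrenergic only when it sits among stained cells, counting a slow, regular rhythm in its favor.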